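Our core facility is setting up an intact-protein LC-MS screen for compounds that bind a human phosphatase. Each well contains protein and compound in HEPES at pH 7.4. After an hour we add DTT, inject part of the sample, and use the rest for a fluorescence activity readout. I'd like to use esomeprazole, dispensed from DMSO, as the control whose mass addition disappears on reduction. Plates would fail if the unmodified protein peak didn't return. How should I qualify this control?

That rule could reject perfectly good plates. Esomeprazole is known for making disulfides after acid activation, and your incubation has no such step. Neutral drug can leave a cysteine adduct that persists through reduction, probably a thioether at benzimidazole C2. Fully effective DTT would then stop further labeling while leaving the shifted peak in place.

Use a known disulfide-forming reagent, such as methyl methanethiosulfonate, to check the reduction step, and characterize esomeprazole separately.

1. Prepare wells with unacidified and acid-activated drug, all finishing at pH 7.4. Remove free drug before it meets the acidic mobile phase, which could activate it.

2. At several excess concentrations, fit activity to A(t) = A₀exp(−kt). The concentration dependence of k gives the second-order constant and lets you schedule additions.

3. Dispense DTT to 5 mM at approximately 75%, 50% and 20% remaining activity, keeping some wells DTT-free. Record spectra and activity immediately beforehand and at intervals afterward. Reversal means that the unmodified fraction and activity increase. Values frozen at their earlier levels indicate quenching only. Early wells are the least affected by slow damage.

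4. Confirm in a larger sample before and after 15 minutes of DTT. Centrifuge, desalt and reassay protein, then use Ellman's reagent in SDS: thiols per monomer = ΔA412/(13,600 × molar monomer concentration) at 1 cm. Thiols returning with activity favor a disulfide, thiols returning without it suggest damage, and persistent loss of both suggests a resistant bond.

5. Examine the protein by circular dichroism and size exclusion, and reduce a denatured portion to expose any buried disulfide.

6. Digest reduced protein for MS/MS, allowing for adducts with and without the pyridine portion. Simple methoxybenzimidazolyl substitution calculates to +146.05 Da, but inspect neighboring masses too. Use mutation to connect a site with inhibition.

The proposed bond is not firmly established, and your phosphatase may behave differently from other proteins, so classify the compound from these measurements.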